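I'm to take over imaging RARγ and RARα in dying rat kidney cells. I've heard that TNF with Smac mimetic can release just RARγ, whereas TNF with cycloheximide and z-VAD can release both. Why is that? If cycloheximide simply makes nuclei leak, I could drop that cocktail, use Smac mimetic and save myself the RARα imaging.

The cause isn't established. Both receptors moving could reflect nonspecific escape or regulated export. The contrast also sets HeLa cells against mouse fibroblasts, so cell type, tagging or timing might explain it instead of the drugs. That leaves me no grounds for assuming Smac mimetic will be selective in my kidney cells.

I'll keep both cocktails and image both receptors under each, alongside vehicle, with identical cells, labeling and times. Wherever both leave, I'll add an inert nuclear reporter to look for general leakage. Wherever RARγ leaves and RARα stays nuclear, I'll call it selective.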